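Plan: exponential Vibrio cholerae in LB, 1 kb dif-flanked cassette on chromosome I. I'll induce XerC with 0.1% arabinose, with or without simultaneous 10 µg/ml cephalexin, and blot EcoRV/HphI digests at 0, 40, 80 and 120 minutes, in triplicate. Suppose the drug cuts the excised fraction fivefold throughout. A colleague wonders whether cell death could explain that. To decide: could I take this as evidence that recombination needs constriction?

Cephalexin inhibits FtsI, the septal transpeptidase, so cells stop constricting while they continue to elongate, replicate DNA and make protein. Over a short treatment at this dose I expect mostly living filaments, with any lysis appearing mainly at the later times.

What would death have to do to explain the result? The blot measures excised product as a fraction of total cassette DNA, so simply having fewer cells does not lower it. Cells that lyse largely drop out of the harvested pellet, taking both substrate and product with them. To produce a fivefold drop, roughly 80% of the recovered DNA would have to come from dead but intact cells, already by 40 minutes. That fits poorly with how cephalexin acts. Progressive killing should also widen the gap between 40 and 120 minutes, whereas the reduction is constant.

So yes, cell death is not a plausible explanation, and I can take the fivefold drop as good evidence that efficient recombination at this cassette depends on septal constriction.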